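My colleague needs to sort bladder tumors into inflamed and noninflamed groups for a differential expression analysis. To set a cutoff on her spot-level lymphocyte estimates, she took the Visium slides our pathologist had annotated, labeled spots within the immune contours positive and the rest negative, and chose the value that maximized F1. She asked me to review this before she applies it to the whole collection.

Contours like these arise when a pathologist scans a slide and circles what stands out, sometimes leaving whole dense infiltrates uncircled. Her calibration would count detections there as mistakes, potentially raising the cutoff and misclassifying inflamed tumors.

She should first shuffle crops of high-scoring uncircled spots with equally many random spots and some circled ones, then have another pathologist grade infiltration blind. If the high scorers exceed the random spots and resemble the circled ones, she should correct the reviewed labels, recalibrate, and check whether any tumors change groups.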